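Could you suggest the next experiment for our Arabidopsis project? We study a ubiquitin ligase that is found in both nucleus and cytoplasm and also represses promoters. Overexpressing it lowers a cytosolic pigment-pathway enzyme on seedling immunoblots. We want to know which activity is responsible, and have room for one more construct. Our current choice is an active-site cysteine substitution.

Use that slot for the intact ligase fused to a nuclear export signal. A cysteine substitution might also cripple repression, making transcriptional control pass for degradation.

Choose fusion and wild-type overexpressors with similar ligase levels, verify nuclear depletion, and measure the enzyme's protein and mRNA against vector controls. If both recover, repression is favored. If mRNA recovers while protein stays low, both mechanisms probably operate, so follow up with ubiquitination assays.

This strategy rests on limited parkin evidence and fails for nuclear degradation. Check that your tagged ligase remains active.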